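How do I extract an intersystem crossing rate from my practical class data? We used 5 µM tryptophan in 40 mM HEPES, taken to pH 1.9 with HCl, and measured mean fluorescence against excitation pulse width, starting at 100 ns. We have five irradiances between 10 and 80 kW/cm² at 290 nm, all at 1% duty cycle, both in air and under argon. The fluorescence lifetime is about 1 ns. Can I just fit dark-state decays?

Yes. That fit goes wrong when acidic tryptophan has little or no buffer. Fluorescence then climbs over roughly 0.5–10 µs, probably through slow, light-driven protonation changes, and hides the triplet. Your solution already contains 40 mM HEPES, which makes this negligible even at pH 1.9. Proton exchange should be about forty times faster than triplet decay in air, so proceed with the data you have.

1. Subtract background, correct for any differences in total illumination time, and normalize each curve to its shortest pulses.
2. Convert irradiance in W/cm² to photon flux Φ by dividing by 6.85×10⁻¹⁹ J. Multiply by the absorption cross section σ at 290 nm, in cm², to get the excitation rate.
3. Set up a rate model with a triplet, a radical relaxing in about 60–100 µs, and a slower dark state. Below saturation, the triplet fills at b = σΦ·τ·kisc, where τ is the fluorescence lifetime and kisc is the intersystem crossing rate.
4. Fix τ at your 1 ns. Borrowing the neutral value of 3 ns would make kisc about three times too small.
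5. Average the predicted fluorescence over each pulse width and fit all curves together. Share kisc, but allow separate triplet decay rates, kt, for air and argon.
6. Inspect the residuals. The triplet should relax at b + kt with amplitude b/(b + kt), so its contribution should grow with irradiance and on removing oxygen.

For orientation, neutral solutions have kisc near 28 µs⁻¹ and kt near 0.74 µs⁻¹ in air or 0.09 µs⁻¹ after deoxygenation. The air values are compatible with acidic curves but have not been independently determined there. Your report should also note that 100 ns pulses cannot resolve a protonated triplet lasting only a few tens of nanoseconds.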